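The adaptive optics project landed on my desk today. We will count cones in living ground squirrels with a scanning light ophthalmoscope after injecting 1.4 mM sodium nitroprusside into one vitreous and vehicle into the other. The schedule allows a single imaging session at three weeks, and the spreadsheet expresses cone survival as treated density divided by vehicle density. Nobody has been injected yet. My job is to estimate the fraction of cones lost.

That denominator bothers me. A damaging nitroprusside dose can harm the outer retina on the vehicle side, whichever instrument I use. If both mosaics lost half their cones, the spreadsheet would announce complete survival.

I therefore need two additions: an imaging session before injection, and a randomized group of squirrels given vehicle on both sides, balanced for age and season.

I will map several patches per eye and find them again by their vessel landmarks, since one field could miss a lesion. With the images coded, I will calculate loss as 1 − final cone density/starting cone density. My estimate will be the average loss in drug-injected eyes minus the average in the drug-free squirrels, with one value per animal. The dosed animals' other eyes get their own comparison with that group, plus a tally of how many show damage.

The limited evidence for injury on the opposite side comes from optical coherence tomography, so I cannot predict its size in cone counts. I will collect tomography volumes too and check whether disrupted bands coincide with gaps in the mosaic.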